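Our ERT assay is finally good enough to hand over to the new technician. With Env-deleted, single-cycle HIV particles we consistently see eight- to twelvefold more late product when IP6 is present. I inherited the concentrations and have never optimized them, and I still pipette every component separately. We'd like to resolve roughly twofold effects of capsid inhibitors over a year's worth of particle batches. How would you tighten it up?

I'd move to a frozen master mix and a common reference particle stock, with one short round of optimization before locking the protocol. Your window is already adequate for twofold effects, so the main threats are pipetting variation and drift between batches.

First titrate IP6 from 0 to about 200 µM, then check melittin or detergent, dNTPs and particle input at half and double your current amounts, and magnesium in smaller steps. Choose settings where small errors barely matter and signal remains proportional to input. If you use melittin, test each dose with and without IP6 and pick one where that ratio has plateaued, since too little can weaken IP6 dependence while yield still looks good. Sample at 2, 4, 8 and 16 hours, because a late endpoint can hide slower synthesis. Include a known inhibitor such as PF74, since the IP6 level giving the most DNA may not give the best drug sensitivity. Then fix that level, as it can shift apparent potency.

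Make a year's supply of 2× buffer, salts and dNTPs in single-use aliquots at −80°C. Keep neutralized IP6 separate, because it can precipitate with magnesium in concentrated mixes, and add the permeabilizer last. Compare frozen with fresh mix once, and overlap old and new reagent lots, especially melittin. Aliquot a large DNase-treated reference prep and a qPCR standard at the same time.

Every plate should carry the reference particles, vehicle, no IP6, no dNTPs and a half-maximal dose of the reference inhibitor, all at equal DMSO. Match new batches by p24 and qualify them with an inhibitor curve. Run triplicate reactions, which help more than extra qPCR wells, and express results relative to the same batch's vehicle. If you extract DNA, add a recovery spike. Use low-binding plastic and fresh dilutions for potent hydrophobic compounds.

For the handover, have the technician run three separate days, including a blinded sample with half the input. Twofold is only one cycle, so aim for a between-run standard deviation of about 0.3 cycles or less after normalization. Chart the controls, and repeat any plate whose IP6 response falls below about sixfold or whose reference inhibitor drifts outside your established range.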